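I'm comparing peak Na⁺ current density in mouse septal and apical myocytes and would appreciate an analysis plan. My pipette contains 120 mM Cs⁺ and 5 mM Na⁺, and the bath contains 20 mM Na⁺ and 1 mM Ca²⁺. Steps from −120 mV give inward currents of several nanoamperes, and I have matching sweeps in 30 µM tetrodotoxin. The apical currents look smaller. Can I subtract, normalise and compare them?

Your bath contains 20 mM Na⁺, and that ion is carrying nanoamperes of current. Internal Cs⁺ becomes troublesome when external Na⁺ is removed to measure the tiny Ca²⁺ flux through these channels, because its slight outward permeation can then cancel the signal. Beside your Na⁺ current, that contribution is negligible. Keep your solutions and analyse as planned.

First, check each cell for a stable seal and adequate series resistance compensation. Exclude recordings with an abrupt jump in activation or other signs of poor voltage control, which is the main risk with currents this large.

Next, subtract the tetrodotoxin sweep from its control at every voltage, measure the peak and divide by cell capacitance. Normalising matters because smaller cells can give smaller currents at the same density.

Finally, compare the full current–voltage curves at similar times after break-in, accounting for cells that came from the same heart. If the apical deficit remains, you can report it as lower Na⁺ current density.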